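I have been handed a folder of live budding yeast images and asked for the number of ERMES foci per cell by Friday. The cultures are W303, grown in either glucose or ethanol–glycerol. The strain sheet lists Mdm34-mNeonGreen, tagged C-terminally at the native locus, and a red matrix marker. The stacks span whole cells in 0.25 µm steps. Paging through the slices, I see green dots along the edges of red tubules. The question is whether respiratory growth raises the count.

Do I need to question what these dots are? That worry arises with C-terminally tagged Mmm1, which sits in the ER and, in around a quarter of cells, also clusters away from mitochondria without its partners. But the label here is on Mdm34, a suitable reporter, and the red channel already places the dots on mitochondria. I have no reason to build another strain or add a second subunit. I will count as usual, using the same detection settings for both media, and compare foci per cell.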